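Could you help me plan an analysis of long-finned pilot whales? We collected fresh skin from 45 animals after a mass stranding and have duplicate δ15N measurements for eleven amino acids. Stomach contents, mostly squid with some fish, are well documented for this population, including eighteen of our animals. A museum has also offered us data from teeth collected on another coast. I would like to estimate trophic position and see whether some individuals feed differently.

Start by building a benchmark from the stomachs: average the prey's trophic positions, weighted by dietary share, and add one.

Next, drop peaks so small that duplicates disagree, and calculate TP = 1 + (Pro − Phe − 3.1)/4.5 from proline and phenylalanine. The customary glutamic acid equation tends to underestimate cetaceans, partly because phenylalanine, its supposed baseline, appears to become enriched too.

Whether those estimates match your benchmark decides everything else. The proline formula is plausible for Norwegian killer whale skin, but it lacks support from cetacean feeding trials, and other datasets agree inconsistently. It can run high or low by enough to reverse species rankings, so abandon it if yours are far off.

If it passes, allow roughly 1.5 levels of absolute uncertainty. Contrasts among your stranded animals are firmer because they share much of that error. Leave out the museum teeth, which differ in both tissue and population.

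For individual differences, skip threonine, which is undependable in skin. Cluster untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values by Euclidean distance and complete linkage, then interpret the groups using the eighteen stomachs.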